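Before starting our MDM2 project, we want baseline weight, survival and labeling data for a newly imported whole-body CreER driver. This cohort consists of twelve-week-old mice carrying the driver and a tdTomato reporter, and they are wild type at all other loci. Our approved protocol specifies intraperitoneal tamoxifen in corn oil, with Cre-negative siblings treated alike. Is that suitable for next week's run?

Rejecting your protocol because the project concerns MDM2 would be a mistake. Intraperitoneal tamoxifen in oil can create misleading lethality when the induced allele primes p53, as E3-dead MDM2 does, and subcutaneous delivery is then preferable. These animals switch on only a fluorescent reporter, so that sensitization is absent.

Go ahead with the approved intraperitoneal course. Monitor weight as usual, score labeling in the tissues you care about, and use the treated Cre-negative siblings to reveal any effects of activating Cre itself.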